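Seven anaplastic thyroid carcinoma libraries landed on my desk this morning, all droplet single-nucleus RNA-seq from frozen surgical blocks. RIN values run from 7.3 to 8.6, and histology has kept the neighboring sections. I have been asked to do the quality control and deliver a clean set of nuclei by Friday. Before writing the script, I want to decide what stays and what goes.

Ordinarily I would reject nuclei above 5% mitochondrial counts, but that treats every high value as preparation damage. Anaplastic tumors often die in place, and such a rule could throw away over half a library, malignant cells included.

I will put the limit at about 50%, using 100 × mitochondrial UMIs / total UMIs, after ambient correction, doublet removal and provisional minimums of 500 UMIs and 300 genes. I will also log each library's hypothetical losses at 5%, 10% and 20%.

Next comes SCTransform with the percentage regressed out. If a mitochondria-heavy cluster persists, I will label it, split it, and read its lineage markers, proliferation genes and inferred copy number.

Those RINs make degradation less likely, but I should request cleaved caspase-3 staining today, since isolation cannot have affected the sections. Populations backed by this evidence stay, while low-complexity clusters without a lineage go.

Since 50% was never optimized, I will deliver the main summaries both with and without the flagged nuclei.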